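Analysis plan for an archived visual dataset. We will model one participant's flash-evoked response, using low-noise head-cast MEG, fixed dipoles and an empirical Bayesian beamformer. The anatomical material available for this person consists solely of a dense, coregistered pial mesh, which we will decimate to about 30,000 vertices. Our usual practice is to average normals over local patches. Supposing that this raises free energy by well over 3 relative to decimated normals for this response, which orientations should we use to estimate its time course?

We will use the patch averages. Refining normals is wasted effort in such recordings when sources lie on the white surface, where the gain comes from pointing dipoles toward their paired pial vertices. Here, however, there is only a pial mesh, with no MRI from which to extract a white surface, so those link vectors cannot be built. Refined normals do sometimes help on the pial surface, and a free energy gain well above 3 would demonstrate better fit for this very response. Given that gain, we will estimate the time course with patch-averaged normals.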